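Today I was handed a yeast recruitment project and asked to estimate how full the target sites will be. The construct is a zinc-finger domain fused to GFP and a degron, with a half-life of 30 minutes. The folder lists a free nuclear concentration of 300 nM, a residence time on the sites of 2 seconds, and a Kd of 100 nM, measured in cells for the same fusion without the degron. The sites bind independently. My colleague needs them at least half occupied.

Before I use that Kd, I should ask whether turnover changes it. Destroying a bound protein empties its site, which raises the apparent Kd by the factor 1 + kdeg/koff, where kdeg and koff are the degradation and dissociation rate constants. That matters for a tight binder such as LacI, which can stay put long enough to be degraded on the DNA.

This protein stays for only 2 seconds, so koff is about 0.5 per second. Its half-life gives kdeg = 0.693/1,800 seconds, or about 0.0004 per second. The factor is therefore about 1.001. Practically every molecule leaves by itself, and turnover adds nothing I need to account for.

The ordinary binding equation will do. With free concentration C, occupancy = C/(Kd + C) = 300/(100 + 300) = 0.75. I'll tell my colleague to expect the sites to be about three-quarters full, which clears the requirement comfortably. The degron is a reasonable way to keep this protein's level down, and we can go ahead with the construct as it is.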